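In crystal violet biofilm assays, it is unsafe to conclude from matching ethanol readings that a treatment left attachment unchanged. Ethanol can leave dye behind in amounts that depend on the treatment. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases this residue while the ethanol reading stays close to that of controls. Absorbance measures only dissolved dye, and replication cannot expose a systematic bias in recovery.

Elute the same vessels a second time with acetic acid. For 30 mL glass vials that held 6 mL of culture, wash three times with water, stain with 0.05% w/v crystal violet for 2 minutes, and wash three more times. Elute with 5 mL ethanol for 1 hour with gentle shaking and read the absorbance at 570 nm. Drain the vials and look for leftover color, a free warning sign, though its absence does not prove full recovery. Then elute both treated and control vials with 5 mL of 10% v/v acetic acid for 1 hour and read again. Compare groups separately for each fraction, because absorbance depends on the solvent. The extra hour can uncover a roughly twofold difference in residual dye.

One possible explanation for the retention is a denser ring of attached cells that takes up more dye and releases it slowly. Another is that the added DNA lodges in the ring and holds the dye itself, since crystal violet binds DNA and other anionic material as well as cells. The second elution is useful either way, but count attached cells independently before interpreting extra dye as more cells.

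The effect occurs in three-day biofilms of the Pseudomonas fluorescens SBW25 Wrinkly Spreader. The fragile, hard-to-measure biofilm of the wild type shows no clear excess over controls. Ethanol is often adequate, but for polystyrene plates, other species and other treatments, assume neither complete recovery nor bias.

To check a different system, acid-elute a few treated and control vessels after ethanol. Keep the ethanol comparison when the acid readings are negligible or in the same proportion to the ethanol readings in each group; otherwise, measure both fractions throughout.

By default, keep the vessels after ethanol, elute them again with 10% acetic acid, and compare both fractions before reporting that a treatment made no difference.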